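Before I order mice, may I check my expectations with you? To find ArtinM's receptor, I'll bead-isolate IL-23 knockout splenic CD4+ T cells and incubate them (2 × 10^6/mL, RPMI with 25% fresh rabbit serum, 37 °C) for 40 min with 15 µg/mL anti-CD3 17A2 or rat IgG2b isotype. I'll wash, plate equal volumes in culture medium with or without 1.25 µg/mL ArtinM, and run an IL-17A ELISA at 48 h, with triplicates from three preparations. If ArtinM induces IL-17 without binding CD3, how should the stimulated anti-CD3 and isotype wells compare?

At first glance, they should match. If ArtinM works through another receptor, covering CD3 shouldn't stop it, and both sets of wells should make similar amounts of IL-17A.

But that assumes the cells survive the incubation. Fresh rabbit serum contains active complement, and 17A2 is a rat IgG2b, which fixes complement well. Nearly all your cells carry CD3, so 40 minutes at 37 °C in 25% serum is essentially a T cell depletion protocol. The isotype won't coat the cells, so those should largely survive. Washing can't undo lysis, and plating equal volumes carries the loss straight into the assay.

So I expect much less IL-17A in the anti-CD3 wells, possibly near background, even if ArtinM never touches CD3. It would look just like receptor blockade.

Before ordering the full cohort, switch to serum-free medium or heat-inactivated serum, ideally with Fab fragments to avoid CD3 cross-linking. Check viability after washing and plate equal numbers of live cells. As written, the comparison would mainly measure killing.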